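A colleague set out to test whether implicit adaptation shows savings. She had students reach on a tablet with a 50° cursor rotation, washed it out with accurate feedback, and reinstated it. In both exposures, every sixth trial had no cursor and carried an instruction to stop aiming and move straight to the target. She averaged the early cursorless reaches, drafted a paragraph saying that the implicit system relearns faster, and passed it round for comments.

The conclusion does not yet follow. Students recall their strategy rapidly on reexposure and may not fully drop it on cue. Since Δprobe ≈ Δimplicit + λ × Δaim, with λ the retained fraction, probes can rise while implicit adaptation stays flat or falls. An advantage that fades as performance converges would be especially suspect.

She should rerun the task without interleaved probes, collecting intended aim before every reach in both exposures and subtracting it from hand angle. Each exposure should end, after the same pause, with about ten no-feedback cycles aimed at the target. Washout should last at least as many cycles as learning, with one-minute breaks to reveal rebound.

She also needs a group whose first rotation follows matched accurate-feedback practice. Such practice suppresses adaptation, so smaller relearning cannot simply be blamed on previous exposure. Her tests should be two-sided, with predefined windows.

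Leakage is inferred from disagreement between methods, and some tasks may show implicit savings. A clamped-cursor version of hers would help her check.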